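Dear student,

It is easy to call a fungal mutant fusion-defective when its matings yield few colonies bearing both parents' drug resistances. Yet where nuclei normally merge early, mutants that fail at merging them join cells perfectly well. The colonies are probably missing because the joined cells stall or die.

Similarly, a mild Newcastle disease vaccine stock seems weak if you count damaged cultures using cells that barely show infection. The virus gets in, but leaves little to see. Both methods record a sequel to the event, and the sequel is optional.

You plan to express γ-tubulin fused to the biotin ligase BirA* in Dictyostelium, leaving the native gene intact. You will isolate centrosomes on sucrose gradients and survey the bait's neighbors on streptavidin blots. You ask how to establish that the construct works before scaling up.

A band is also a sequel, so its absence can hide success. Being beside the ligase matches fusion or infection, and acquiring biotin matches growth or damage. If you demanded a bright bait band, you could abandon a sound construct.

As it happens, γ-tubulin in this organism shows that receptiveness to biotin can beat proximity. Expect the fusion to be faint, the native protein undetectable with streptavidin, and the scaffolds CDK5RAP2 and CP148 strong. Judge the construct by centrosomal localization and scaffold labeling above a ligase-only control. Troubleshoot expression, activity and biotin supply if nothing is labeled. And should an expected partner be missing, give it the ligase. If it too labels neighbors well and itself badly, it is probably another poor substrate.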